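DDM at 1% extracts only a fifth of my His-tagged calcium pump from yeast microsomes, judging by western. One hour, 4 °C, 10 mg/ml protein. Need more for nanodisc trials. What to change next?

Lower the protein concentration first. You have only 1 g of DDM per gram of protein, and microsomal lipid soaks up much of that. Try 3 mg/ml protein with 1% DDM.

1. Run a small screen at 3 mg/ml with 0.5, 1 and 2% DDM for one hour at 4 °C. A reasonable buffer is 50 mM Tris pH 7.5, 150 mM NaCl, 20% glycerol, 1 mM CaCl2 and protease inhibitors. Calcium and glycerol help stabilise many of these pumps.
2. Spin at 100,000 g for 45 minutes and blot equivalent fractions of total, supernatant and pellet. Warm samples at 37 °C rather than boiling, which can aggregate the pump and distort your estimate.
3. If extraction stays low, try 1% LMNG or C12E8, the latter being well established for SERCA. Adding 0.2% CHS to DDM is useful if the pump extracts but loses activity.
4. Include 1% Fos-choline-12 as a diagnostic. If only this harsh detergent works, much of the pump is probably misfolded, so try expression at 18 to 20 °C or a shorter induction.

Choose the mildest condition that preserves calcium-dependent ATPase activity, measured with lipid added back, and gives a clean size-exclusion peak. Meanwhile, keep your pellets, since a second extraction may recover enough for the first nanodisc trials.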